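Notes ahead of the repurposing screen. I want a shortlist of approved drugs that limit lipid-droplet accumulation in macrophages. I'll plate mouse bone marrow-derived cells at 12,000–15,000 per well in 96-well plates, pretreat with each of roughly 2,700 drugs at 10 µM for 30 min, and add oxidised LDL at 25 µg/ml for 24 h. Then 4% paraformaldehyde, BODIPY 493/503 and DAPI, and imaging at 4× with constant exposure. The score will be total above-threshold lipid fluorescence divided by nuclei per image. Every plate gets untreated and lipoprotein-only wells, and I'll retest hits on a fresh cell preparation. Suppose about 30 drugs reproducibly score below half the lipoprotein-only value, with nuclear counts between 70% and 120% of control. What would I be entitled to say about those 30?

Dividing by nuclei corrects for cell number, but could crowding itself change lipid per cell? Even if cells shared a fixed lipid supply, 120% density would only lower the score to about 83% of control, and sparser wells would score higher. Density differences this small cannot plausibly explain a reproducible fall below half. The counts also argue against wholesale killing.

I can call these 30 reproducible hits that, at 10 µM, cut neutral lipid staining per cell by more than half in mouse macrophages exposed to oxidised LDL, without major cell loss. They are my shortlist for limiting droplet accumulation, ready for dose-response and mechanism work.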